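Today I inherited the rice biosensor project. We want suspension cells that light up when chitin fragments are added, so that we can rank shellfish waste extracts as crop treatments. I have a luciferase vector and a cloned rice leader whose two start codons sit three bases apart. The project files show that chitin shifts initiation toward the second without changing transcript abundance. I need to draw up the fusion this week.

My first thought is to put luciferase at the second start and knock the first out of frame. But what would keep untreated cells dark? A frameshift changes what ribosomes make from the first start. It does nothing about those that miss it, and their light could obscure weak extracts.

So I need a strong Kozak context at the first start plus about 15 nucleotides of spacer, since either alone may still leak. I am tempted to protect the native junction, yet induction can survive a stronger start and the loss of native downstream sequence.

I will retain the full leader, make the context adenine-rich with a purine at −3, and add five histidine codons and one extra base between the starts. That gives 3 + 15 + 1 = 19 bases, which is out of frame. I must exclude new starts and any decoy-frame stop ahead of luciferase.

The recipe comes from a single leader, so rice needs its own check. I will measure light and mRNA with and without chitin, alongside frameshift-only, context-only, spacer-only and in-frame versions. I want low resting light that rises without more transcript.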